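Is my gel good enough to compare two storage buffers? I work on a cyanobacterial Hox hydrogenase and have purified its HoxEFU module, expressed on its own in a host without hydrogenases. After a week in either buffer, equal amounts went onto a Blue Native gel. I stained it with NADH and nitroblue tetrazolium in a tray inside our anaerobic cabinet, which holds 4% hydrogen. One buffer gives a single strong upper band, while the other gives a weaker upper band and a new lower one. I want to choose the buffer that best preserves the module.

Your staining setup suits this question, so go ahead with the comparison.

Cabinet gas becomes a problem when a stain depends on hydrogen oxidation. A few percent H2 provides only around 30 µM dissolved substrate, and some hydrogenase complexes, even major ones, may then produce no band. Someone counting those forms should stain in a sealed vessel under pure hydrogen.

Your stain takes its electrons from NADH. HoxEFU is the diaphorase module, and it lacks the HoxH subunit that carries the hydrogen-splitting site. Raising the hydrogen pressure would therefore give it no additional substrate and uncover no further forms.

Keep the tray in the cabinet, use the same NADH concentration and development time for both samples, and photograph before the bands saturate. Include freshly purified protein as a reference and a strip without NADH as a blank. Then stain a duplicate for total protein, because activity alone does not show where the subunits went. If protein also shifts into the lower band, choose the buffer that retains the single upper band, provided it matches the fresh reference.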